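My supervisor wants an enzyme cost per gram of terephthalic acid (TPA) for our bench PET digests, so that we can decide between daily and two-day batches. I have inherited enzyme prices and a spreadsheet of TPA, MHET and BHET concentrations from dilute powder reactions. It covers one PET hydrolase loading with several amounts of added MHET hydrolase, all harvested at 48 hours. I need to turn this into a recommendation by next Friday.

The costing depends on a separate dose curve for each batch length. Scaling the 48-hour results back to one day could get even the direction wrong. Free MHET hydrolase can impede depolymerization at low doses from the beginning, and its reward, less product inhibition, arrives late. The middle dose that wins on day two may lose to no addition on day one.

So I need new measurements before pricing anything. With PET hydrolase fixed, I will run 0, 1/6, 1/3, 1/2 and 1 molar equivalent of MHET hydrolase and sample every 12 hours through 48. Conversion is the combined moles of the three products times 192.2 g/mol, over starting PET mass. Dividing by the simultaneous zero-dose conversion shows when each mixture pulls ahead.

For each dose and harvest, I will then divide total enzyme cost by grams of TPA formed. Better purity may offset lower conversion, so I will list leftover plastic too.

The early penalty is not a consistent finding across labs. I will repeat the series at our working solids loading before recommending a schedule.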